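Does a clear solution mean that a protein cannot form droplets? After a solubility tag is cut off, weakly interacting variants can remain clear for around twelve hours before condensing, probably because they nucleate slowly. Early images exaggerate the mutation's effect. More generally, an observation window sized for vigorous samples turns slowness into apparent failure.

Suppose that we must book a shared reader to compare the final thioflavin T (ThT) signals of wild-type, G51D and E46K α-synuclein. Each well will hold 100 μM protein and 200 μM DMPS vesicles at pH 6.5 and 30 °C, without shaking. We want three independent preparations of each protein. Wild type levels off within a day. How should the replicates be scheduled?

Slots based on wild type would repeat the mistake of early imaging, with a flat trace in place of the clear solution. Every replicate would agree that the mutants are dimmer. In fact G51D can lie flat for about 200 h, and E46K can pause on false plateaus until around 300 h, before both reach 50 or more times the wild-type signal. The reason is unknown, so slow nucleation cannot be assumed here. Replicates need to run side by side in one long booking.

1. Reserve 600 h, and put all preparations on a foil-sealed nonbinding plate with 0.01% sodium azide.
2. Set the wild-type plateau below 1% of detector range, since saturation imitates a plateau.
3. Take a starting circular dichroism spectrum. Book spectra and electron microscopy of spare wells for 200, 400 and 600 h, because structure changes even at constant ThT.
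4. Record at least 400 h, and release the reader early only if every variant has risen and flattened.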